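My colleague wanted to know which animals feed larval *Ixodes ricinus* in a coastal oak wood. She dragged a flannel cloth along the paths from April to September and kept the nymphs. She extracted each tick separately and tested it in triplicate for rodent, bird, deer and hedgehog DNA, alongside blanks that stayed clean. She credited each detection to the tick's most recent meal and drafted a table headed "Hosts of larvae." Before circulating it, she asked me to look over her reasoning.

Her reading is right. Crediting a detection to the latest meal goes wrong in questing adults, which have fed twice. Larval host DNA can last through both molts and may be the only DNA detected, so even one host in an adult cannot be called nymphal, and two hosts may both be real. Laboratories disagree on how much carries over, and anyone adding adults should check it in ticks reared on known hosts.

She kept only nymphs, however. A questing nymph has fed once, as a larva, so there is no earlier meal to confuse with the latest one. I would finish the analysis as she planned.

1. Score each tick from its three reactions, using the same rule throughout. Scarce template can miss an aliquot, so some disagreement between replicates is expected.
2. Investigate any nymph showing more than one host. Revisit its controls, exclude cross-reaction between assays, and consider an interrupted larval feed.
3. Count each host once per tick, however many replicates were positive.
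4. Divide each host's detections by all host detections. Label the results "shares of detected larval meals," and state how many ticks yielded no host.
5. Leave the shares unadjusted for the DNA content of blood. Bird blood contains far more DNA than mammal blood, but that does not reliably make it easier to detect in a tick.
6. Compare detection rates and host shares across her collection dates. Remnants generally fade after the molt, and the decline can differ by host, so a change between April and September need not mean that larvae changed hosts.

She has no need to mark the feeding stage as unresolved or to apportion detections between two meals. Her table describes the hosts of larvae, and it can go out with a subtitle saying that it covers detected meals.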